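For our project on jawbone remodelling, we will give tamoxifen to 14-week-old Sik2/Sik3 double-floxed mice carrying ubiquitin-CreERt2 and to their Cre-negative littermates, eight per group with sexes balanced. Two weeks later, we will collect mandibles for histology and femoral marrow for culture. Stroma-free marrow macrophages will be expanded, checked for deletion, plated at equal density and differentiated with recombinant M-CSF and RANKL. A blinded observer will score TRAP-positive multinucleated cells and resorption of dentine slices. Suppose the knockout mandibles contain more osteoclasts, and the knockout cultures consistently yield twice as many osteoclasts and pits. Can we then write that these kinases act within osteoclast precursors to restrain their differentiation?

I need to work out where the deletion is acting. Ubiquitin-CreERt2 recombines throughout the mouse, including in osteoblasts and osteocytes. PTH signals in those cells partly by inhibiting SIKs, so losing Sik2 and Sik3 should mimic sustained PTH signalling and raise RANKL. I could therefore see more mandibular osteoclasts even if the kinases did nothing in precursors. The claim rests on the cultures.

Both groups receive tamoxifen, which covers its own effects on bone, and littermates, balanced sexes and blinded scoring deal with the obvious biases. Removing stroma and supplying recombinant cytokines excludes continuing signals from mutant osteoblasts. Twice as many pits from twice as many cells tells me the extra osteoclasts are functional.

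But before I harvest those cells, they spend two weeks in a mutant animal, exposed to altered RANKL, bone turnover and mineral metabolism. That could enrich the marrow for committed osteoclast progenitors or prime them to respond. What survives into my dish? Expansion in M-CSF might erase some of that history, but I can't assume a few days will reset either the mix of cells or their chromatin. Equal plating matches total cell numbers without matching the fraction ready to differentiate. Confirming deletion shows that the genes are gone, but leaves open whether their loss in these cells caused the phenotype. A consistent twofold difference could arise either way.

To separate the explanations, I need precursors that share a history and lose the kinases only after leaving the mouse. I would take marrow from tamoxifen-naive Cre-positive floxed animals, split each macrophage preparation between 4-hydroxytamoxifen and vehicle, confirm deletion and differentiate as planned. Treating CreERt2 cells without floxed alleles in parallel would cover the drug and Cre activation.

As designed, the study carries a real risk of mistaking conditioning by the mutant host for an action within precursors. I would write only that global deletion increases mandibular osteoclasts and the osteoclast-forming capacity of marrow macrophages, and hold the stronger sentence until deletion in culture reproduces the effect.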